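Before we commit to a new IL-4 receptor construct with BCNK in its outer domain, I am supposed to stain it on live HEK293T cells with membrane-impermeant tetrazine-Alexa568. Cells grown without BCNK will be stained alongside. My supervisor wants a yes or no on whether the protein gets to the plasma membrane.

Would incomplete labeling matter? It does when counting molecules: at one site on this receptor, the reaction slows after a brief burst, and only around a fifth gets tagged. That outcome isn't uniform across labs, so a count would require checking my own labeled fraction.

Here I only have to show presence. The staining is specific, and it needn't mark every copy. I'll give chilled cells 1.6 µM dye for five minutes on ice, wash, and image both samples identically. If the membrane is clearly brighter than the control, I'll answer yes, without calibration.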